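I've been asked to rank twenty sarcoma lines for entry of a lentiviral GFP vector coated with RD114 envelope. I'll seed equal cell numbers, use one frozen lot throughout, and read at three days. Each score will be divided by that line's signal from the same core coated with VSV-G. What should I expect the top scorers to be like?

Batch variation is the obvious worry, but a single lot removes it. What stops me is that my divisor has a biological response of its own. Whenever a reference falls for reasons the measurement doesn't share, the quotient climbs. RNA sequencing has this trouble: dividing by total reads leaves false trends in genes that don't follow the total.

My VSV-G signal combines support for the core, which I want to cancel, with entry through a different receptor, which I don't. So a top scorer might simply admit VSV-G badly.

On a vesicular stomatitis virus core, a few lines resist VSV-G yet are infected efficiently through other glycoproteins, probably because only VSV-G entry is blocked. For my lentiviral core that's a suspicion, which the undivided signals can test. I'll run both envelopes on all twenty, with dose-matched envelope-free particles for background. Reproducible signal from either means the line can report entry, so it stays. Then I'll compare each envelope's unsaturated, background-corrected titre with its own titre on one susceptible line, and list VSV-G separately.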